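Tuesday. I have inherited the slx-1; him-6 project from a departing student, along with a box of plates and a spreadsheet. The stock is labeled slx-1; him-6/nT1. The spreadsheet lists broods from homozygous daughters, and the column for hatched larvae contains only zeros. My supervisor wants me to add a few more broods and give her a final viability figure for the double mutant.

More broods would all share the same nT1 ancestry, which can make this double look completely lethal even after the balancer has segregated away. I need a different route. I will build slx-1/hT2; him-6, pick non-green L4s from green mothers, and measure the fraction of their eggs that hatch, expecting around 15–20%. The evidence is limited and the mechanism unknown, so I will also try propagating genotyped doubles and test another allele. Meanwhile, I can report only that nothing hatched from this stock's homozygotes and that nT1 may contribute.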